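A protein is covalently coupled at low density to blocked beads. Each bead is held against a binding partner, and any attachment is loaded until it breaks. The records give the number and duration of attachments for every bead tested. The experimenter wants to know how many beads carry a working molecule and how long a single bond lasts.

Counting every bead that binds can overstate activity and understate lifetime. Some protein probably just adsorbs to the blocking layer and leaves when pulled, giving one event. Since either bond or anchor can fail, that event's mean duration is 1/(k_bond + k_anchor).

An anchored molecule stays and rebinds at rate k. With random arrivals over a search time T, the probabilities of zero and one event sum to exp(−kT)(1 + kT). Requiring two loaded events therefore rejects one-off beads while missing under 2% of real ones at kT = 6. This presumes that rebinding is observable and pulling does no permanent damage.

So define f as repeating beads over all beads tested, and report one-off beads separately without their lifetimes. Poisson loading gives λ = −ln(1 − f) and a multiple-occupancy share of 1 − λexp(−λ)/f, about 5% at f = 0.1. Fit only repeaters that always release in one step.

Evidence for the artifact is qualitative, so measure it on ligand-free beads incubated with the full fusion protein. If these pass, wash better or raise the cutoff.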